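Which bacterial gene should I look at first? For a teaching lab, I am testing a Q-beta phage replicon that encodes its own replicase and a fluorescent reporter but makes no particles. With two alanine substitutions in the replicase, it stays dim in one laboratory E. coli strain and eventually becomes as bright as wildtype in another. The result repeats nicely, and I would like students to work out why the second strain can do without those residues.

Sequence the replicon from the bright strain first. Error-prone copying can regenerate wildtype, which may take over without particles, so both strains might need those residues.

Run RT-PCR across both codons on DNase-treated early and late RNA, including a control without reverse transcriptase, and compare with your starting material. At each altered base, divide wildtype peak height by summed heights. A rising fraction means brightness is overstating mutant fitness, and you should repeat from a fresh, verified clone to check for contamination. Pursue bacterial genes only if the whole replicon stays unchanged and early kinetics match wildtype.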